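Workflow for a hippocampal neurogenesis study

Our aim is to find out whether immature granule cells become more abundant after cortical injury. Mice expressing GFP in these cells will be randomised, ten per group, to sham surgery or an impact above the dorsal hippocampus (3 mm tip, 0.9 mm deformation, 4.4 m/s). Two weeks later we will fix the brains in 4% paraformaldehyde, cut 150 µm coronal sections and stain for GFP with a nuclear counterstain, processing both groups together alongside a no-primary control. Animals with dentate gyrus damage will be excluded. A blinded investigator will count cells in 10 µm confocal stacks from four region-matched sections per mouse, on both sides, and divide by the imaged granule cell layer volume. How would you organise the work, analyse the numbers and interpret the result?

A wrong answer that survived blinding, joint staining and a clean no-primary control would most plausibly arise in the denominator. If the impact compressed or shrank the granule cell layer, density would rise without any extra cells, while swelling or dispersion would hide a real increase. A spurious 50% rise would require the layer to lose a third of its volume with its immature cells preserved. Distortion on that scale should be evident in the counterstain and trigger exclusion. Subtler changes of roughly 10% could pass unnoticed, but would matter only for a similarly small effect. The contralateral side, which is much less exposed to deformation, provides a further check.

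Antibody penetration is also invisible to the no-primary control, and the centre of a 150 µm section may stain weakly. This would bias the comparison only if sampling depth or penetration differed between groups. Taking every stack at the same well-stained depth, just below the cut surface, makes that unlikely.

The work can proceed as planned. Damage criteria should be fixed beforehand and applied on the counterstain, with exclusions reported by group. Stacks should cover matched parts of the blades, with a consistent nuclear counting rule and inclusion of GFP cells displaced into the outer layer. For each mouse and side, summed counts divided by summed volume give one density. A mixed model with treatment, side and their interaction, and mouse as a random effect, then estimates the injury effect on each side. Raw counts and layer thickness should be reported alongside it.

A clear rise in density with similar layer dimensions would mean that immature granule cells are more abundant in the sampled region two weeks after injury, in mice without overt dentate damage. It would not distinguish increased production from better survival or a prolonged immature stage, which would require birth dating.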